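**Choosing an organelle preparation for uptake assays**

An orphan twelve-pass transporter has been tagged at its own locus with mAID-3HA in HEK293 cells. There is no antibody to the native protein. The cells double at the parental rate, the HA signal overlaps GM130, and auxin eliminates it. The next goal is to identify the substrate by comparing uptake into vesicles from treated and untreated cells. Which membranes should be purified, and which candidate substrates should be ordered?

The only evidence for the Golgi comes from a degron fusion, and the Golgi is a place where poorly trafficked membrane proteins collect. A Golgi preparation and a nucleotide-sugar panel could therefore target the wrong organelle. Normal doubling may require only a trace of transporter at its real destination, and loss with auxin says nothing about correct delivery.

**Check.** Before ordering substrates, reuse the guide, homology arms and parental cells to insert 3HA alone, preserving the linker and untranslated region. Stain both lines without auxin for endoplasmic reticulum, Golgi, lysosome and surface markers. Compare the fraction of each cell's background-subtracted HA signal in each compartment across several clones.

**Action.** If the lines differ, let the 3HA line guide the preparation and substrate panel. Verify that location by mass spectrometry of fractionated untagged cells, particularly if it is still the Golgi. Retain the degron line for uptake comparisons provided it behaves normally untreated, depletes well and is rescued by a degron-free copy. Include auxin-treated parental cells, and confirm hits by independent knockdown.

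**Caveat.** Evidence for this artifact is narrow, and its frequency in human cells is unknown.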